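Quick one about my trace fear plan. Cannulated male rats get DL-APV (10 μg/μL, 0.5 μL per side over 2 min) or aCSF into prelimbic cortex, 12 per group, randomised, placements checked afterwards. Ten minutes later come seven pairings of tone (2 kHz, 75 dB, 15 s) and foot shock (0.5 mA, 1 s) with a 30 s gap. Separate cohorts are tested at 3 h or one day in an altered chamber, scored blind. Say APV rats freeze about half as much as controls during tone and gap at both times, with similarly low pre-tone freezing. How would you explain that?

Follow the rat through training. Ten minutes after infusion, its prelimbic NMDA receptors are blocked, and it must connect each tone with a shock arriving 30 seconds later. Could that shock simply feel weaker? Prefrontal cortex does modulate pain, but halving freezing this way would require substantial blunting across seven pairings. A small local infusion leaves the spinal, brainstem and amygdala routes for shock processing largely untouched, so that is unlikely. Similar flinching and activity bursts on your training videos would support this.

At three hours, some APV might remain and interfere with retrieval. By one day it should have cleared, yet the deficit is just as large, so lingering drug is a poor explanation. Conversely, if recall merely required being in the drugged state, you would expect some sparing early if appreciable drug remained, though your design cannot wholly exclude state dependence. Low pre-tone freezing also argues against differences in generalised fear.

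I would read this as impaired formation of trace fear memory. Prelimbic NMDA receptors probably support the sustained activity or plasticity that links tone to shock across the gap. The deficit at both delays points to acquisition or very early stabilisation, rather than a selective failure of late consolidation.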